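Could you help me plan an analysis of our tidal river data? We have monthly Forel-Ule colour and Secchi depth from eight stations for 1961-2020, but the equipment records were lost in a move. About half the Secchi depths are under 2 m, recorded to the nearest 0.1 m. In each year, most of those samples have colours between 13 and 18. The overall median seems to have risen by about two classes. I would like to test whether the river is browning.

Your turbid samples reach classes 13 to 18 in every year, which answers the main question the lost records would have raised. The scale is made of a Forel set, covering 1-11, and an Ule set, covering 12-21. When early crews had only the former, muddy water was scored at 11 or below, or left blank, and acquiring the latter looked like browning. Your crews were evidently using Ule colours from the start. Use all sixty years in an ordinary trend analysis.

1. Clean the file. Resolve duplicates, set colours outside 1-21 to missing, and check surprising entries against any surviving field sheets. Retain plausible extremes, such as readings taken during floods.
2. Tabulate coverage by station, month and year. A drift towards more upstream or winter visits could move the pooled median without any change in the river.
3. Plot annual median colour and its spread for each station. Look at whether the rise is widespread and whether it is gradual.
4. Run a seasonal Kendall test at each station over 1961-2020. Use a version that handles ties and serial correlation, since classes repeat often and neighbouring months may resemble each other. If you make separate significance claims for all eight stations, allow for multiple testing.
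5. Describe the size of the change with median classes by decade. A Sen slope can come out as zero when there are many ties, even where a trend exists.
6. Analyse Secchi depth in the same way. Falling transparency would help you interpret browning, although hue can change without much change in clarity.

If the rise holds within stations and seasons, report it as browning across the full record. Identifying its cause will take other information, such as river flow, suspended sediment or dissolved organic carbon.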